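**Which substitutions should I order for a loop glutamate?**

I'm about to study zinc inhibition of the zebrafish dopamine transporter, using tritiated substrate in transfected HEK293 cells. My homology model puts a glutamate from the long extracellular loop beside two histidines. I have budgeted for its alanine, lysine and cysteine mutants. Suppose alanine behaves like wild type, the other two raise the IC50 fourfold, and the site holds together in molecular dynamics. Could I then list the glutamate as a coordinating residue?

**Best answer**

Measure the distance from that side chain to zinc in an experimental structure before you list it. Align your protein with the zinc-bound human transporter and find the equivalent position. A donor atom about 2–2.5 Å from the metal supports contact even when alanine does nothing, because some proteins bind zinc with a usual ligand missing. A much longer distance sends you to closer residues. The human structure captures only one conformation, but it outweighs a modelled loop.

Your proposed evidence falls short. In the human dopamine transporter in cultured cells, lysine and cysteine lower high-affinity zinc potency severalfold at an alanine-tolerant aspartate that probably does not contact zinc. Lysine might repel the ion from a distance, and cysteine might supply a new contact. Results differ between labs, hence the distance check, but assume that a modest shift at your glutamate could mislead too. A stable trajectory won't settle it, especially for a long loop built without a template.

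At the bench:

1. Check each mutant's surface expression and uptake without zinc.
2. Titrate 0–10 mM zinc chloride with a 5-minute preincubation. Run wild type and a known-ligand mutant alongside. Human H193K, paired with human wild type, shows what losing the high-affinity component looks like.
3. Subtract nonspecific uptake and normalize each construct to its zero-zinc value.
4. Fit one or two components, separating high-affinity from background inhibition. Report potency and maximal inhibition separately, and don't call the IC50 a binding constant.
5. If alanine leaves the high-affinity component intact, revisit the model. The first thing to try is alanine at other candidates, following up any that weaken or remove that component.

With the curves you describe, leave the glutamate unassigned, and spend your next primer order on alanines at the positions nearest zinc in the human structure.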